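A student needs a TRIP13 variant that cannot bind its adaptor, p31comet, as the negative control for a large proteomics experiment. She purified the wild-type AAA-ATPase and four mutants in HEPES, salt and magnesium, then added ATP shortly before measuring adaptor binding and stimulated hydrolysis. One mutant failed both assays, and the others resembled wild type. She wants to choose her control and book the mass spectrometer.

**What should she do before choosing?**

She should repurify all five proteins, splitting the cells before lysis between nucleotide-free buffers and buffers containing 1 mM ADP throughout. She should then repeat both assays with final ADP equalised.

**Why are her existing results insufficient?**

The nucleotide present during purification can create or conceal a defect, and brief ATP exposure cannot be trusted to undo that. Both assays shared one purification history.

**Which mutant qualifies?**

The best candidate fails to bind in both conditions while matching wild type binds. Evidence for this effect comes from one enzyme, so her comparison also checks whether TRIP13 is susceptible.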